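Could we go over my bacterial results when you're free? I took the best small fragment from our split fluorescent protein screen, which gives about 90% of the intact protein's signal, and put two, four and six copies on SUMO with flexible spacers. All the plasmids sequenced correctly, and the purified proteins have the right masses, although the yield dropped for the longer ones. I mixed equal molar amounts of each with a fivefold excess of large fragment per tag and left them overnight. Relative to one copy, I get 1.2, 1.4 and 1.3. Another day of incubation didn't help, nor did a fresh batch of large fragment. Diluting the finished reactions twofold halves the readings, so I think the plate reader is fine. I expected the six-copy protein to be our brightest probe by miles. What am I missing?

My best guess is that your repeats stick to each other, leaving only one or two available to complement. Your screen selected a fragment that works alone, but it's a partly hydrophobic beta strand, and flexible spacers let copies collapse together or aggregate. The falling yield fits that, and correct masses wouldn't reveal it.

I'd consider three causes, in this order:

1. The tags are buried. Make the strand itself less sticky, as below. You can also try charged or rigid helical spacers, or a more soluble fragment from your screen.
2. The first barrel blocks neighboring sites. This is likelier with short spacers, so extend them to 15 to 25 residues.
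3. The sites fill, but the barrels are dim because they quench each other or mature poorly. Wider, rigid spacing should help, or you may need a different large fragment.

The most useful next experiment is size exclusion on the one-copy and six-copy proteins, before and after complementation, ideally with light scattering. An array that is oligomeric or in the void on its own points to aggregation, although a collapsed monomer could look normal. Run the complex peak on SDS-PAGE to estimate large fragments per array. One or two means burial or crowding, while nearly six means dim barrels.

For a quick check today, spin your finished reactions, note any pellet, and compare absorbance spectra. Several times more chromophore absorbance with little extra fluorescence means quenching. Absorbance that tracks fluorescence means few mature chromophores formed.

You can also unfold the array in 6 M urea and dilute it at least twentyfold directly into excess large fragment, treating the single copy identically. A jump in their ratio would support burial.

For the rebuild, model the array to find hydrophobic contacts between repeats, and trim contributing residues that the assembled barrel doesn't need. If yours is the mNeonGreen3A strand, remove the final Asp-Met-Met from every repeat. Then try one or two added terminal aspartates to help repeats repel each other, with or without the more polar tyrosine replacing Phe12. Other strands may need different edits, and not every edit will help.

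Screen five to ten candidates, including the trimmed variants, as three-copy arrays with two spacer designs, beside the original array. A fragment giving 60% that scales will easily beat your current winner. Include the established GFP11x7 with GFP1-10 as a positive control, and use it as your fallback if green suits the application.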